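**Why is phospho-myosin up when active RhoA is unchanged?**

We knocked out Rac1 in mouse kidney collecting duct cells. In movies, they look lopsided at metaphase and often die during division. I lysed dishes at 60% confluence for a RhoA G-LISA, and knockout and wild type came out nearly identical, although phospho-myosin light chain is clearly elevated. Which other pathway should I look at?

Readings like yours arise when a dish containing every cell cycle stage becomes a single lysate. Losing Rac1 can elevate RhoA specifically in G2. If 15% of cells double their activity, the signal is just 0.85 + (0.15 × 2) = 1.15 times control, which is easily lost in noise.

Give RhoA another test, with three subconfluent dishes per genotype finishing together. Give one vehicle. Hold another at G1/S with 2 mM thymidine for 16–18 hours, an 8–9 hour release and a second block. Hold the third in G2 with roughly 9 µM RO-3306 for 16–20 hours.

Lyse that last dish on ice straight from the drug, because released knockouts can reach mitosis well ahead of controls. Avoid nocodazole, which holds cells at the stage where yours die. G2 samples should show abundant cyclin B1 with little phospho-histone H3 or cleaved caspase 3.

Compare genotypes condition by condition at equal protein, over three independent experiments. Support for this pattern is limited, and arrest can alter signaling, so also check whether Y-27632 rescues rounding in freely dividing knockouts.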